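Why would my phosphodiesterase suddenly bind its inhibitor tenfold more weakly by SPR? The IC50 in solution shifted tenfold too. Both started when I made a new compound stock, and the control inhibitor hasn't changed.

Your new stock probably contains about a tenth as much active inhibitor as you think. Both assays rely on its nominal concentration, so both shift together, while the unchanged control shows that the enzyme and instrument are fine.

These are the causes I'd consider, likeliest first:

1. There was a weighing, calculation or dilution error. A clean factor of ten suggests a slipped decimal or a 1 mM stock treated as 10 mM. Recheck the mass, units, volume and intermediate dilutions. A different salt form would rarely account for this much.
2. The compound hasn't fully dissolved, or has precipitated. Spin the tube and look for a pellet, then try sonication and gentle warming. If it resists, remake it at a lower concentration in fresh, anhydrous DMSO.
3. The solid is degraded or isn't the same material. This moves up the list if you opened a new lot, so check the label and certificate of analysis, including stereochemistry.

The quickest check is to compare UV spectra of the old and new stocks, provided the compound absorbs clear of DMSO. Spin both, dilute them equally and use a matched blank. Tenfold lower absorbance points to the first two causes, and recovery after sonicating the stock identifies the second. Similar absorbance calls for LC-MS to check identity and purity, though that won't reveal the wrong enantiomer.

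Your existing sensorgrams can help too, if the kinetics are measurable. Too little active compound lowers the apparent on-rate tenfold and leaves the off-rate unchanged, whereas a faster off-rate suggests a different molecule.

If no old stock remains, weigh out at least 2 mg afresh and run its IC50 beside the suspect stock at matched DMSO. If potency returns, discard the suspect stock and repeat the affected runs rather than rescaling them. If both are weak, get another lot and verify its concentration by quantitative NMR, since the original stock could have been the incorrect one.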